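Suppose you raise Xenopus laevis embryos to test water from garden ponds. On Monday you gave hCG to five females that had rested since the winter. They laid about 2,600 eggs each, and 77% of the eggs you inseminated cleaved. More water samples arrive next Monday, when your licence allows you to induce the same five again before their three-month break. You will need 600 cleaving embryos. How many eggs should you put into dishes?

Put in about 1,200. Dividing 600 by 0.77 gives only 780, but that assumes next week's eggs will fertilise as well as this week's.

Getting enough eggs is unlikely to be your difficulty. The ovary carries oocytes at every stage, and a rested female induced again after seven days lays about as many as before. Any shortfall is more likely to appear in the share that cleaves, so budget for roughly two-thirds of the earlier proportion.

The calculation is eggs = embryos wanted / (0.65 × first cleavage proportion). Here, 0.65 × 0.77 is about 0.50, and 600 / 0.50 is 1,200. Spread those eggs over all five clutches, in separate dishes, because any one may fail. Look for cleavage early, and fertilise more if you are short.

The drop is less certain than the steady egg supply, especially from a starting rate this high. Record both weeks' cleavage over several cycles, with rested females fertilised alongside using the same sperm, and substitute your own ratio.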